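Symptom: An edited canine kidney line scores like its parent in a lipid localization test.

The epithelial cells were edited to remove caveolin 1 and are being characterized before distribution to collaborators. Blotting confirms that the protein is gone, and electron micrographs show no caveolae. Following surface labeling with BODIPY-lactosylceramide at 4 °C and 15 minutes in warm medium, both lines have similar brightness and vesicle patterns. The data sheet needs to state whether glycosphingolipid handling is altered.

The standard cold pulse and short warm-up can miss a sorting defect, because other entry routes probably swamp the slow caveolar contribution. In fibroblasts, the defect takes hours of excess lipid to appear. Extending only the chase provides no further lipid and may not reveal it.

Remedy:

1. Switch to continuous loading, which is the essential change. Maintain 5 µM albumin-complexed BODIPY-lactosylceramide in the medium for 3 hours at 37 °C.
2. Wash, and give 1 hour at 37 °C in medium lacking probe. Introduce 20 nM LysoTracker Deep Red shortly before the end, and image without fixing.
3. Score each cell as background-corrected BODIPY intensity in the LysoTracker mask over whole-cell intensity. For a chance baseline, rescore with one channel displaced by more than one punctum's width.
4. Quantify overall retention by flow cytometry.
5. Process cold-bound and 15-minute samples in parallel. Agreement here makes differences in labeling or early transport unlikely explanations.
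6. If the lines stay alike, vary concentration at a fixed loading time, then time at a fixed concentration. The minimum effective exposure is unknown.
7. If they separate, exclude a dye effect using 5 µM unlabeled GM1 in 0.2% albumin for 3 hours. Detect inclusions with 0.5 µM Nile red or electron microscopy.
8. Compare probe metabolism by thin-layer chromatography, and lysosomal activity with a cathepsin substrate. Neither should differ much if misrouting is the cause.

Interpretation: Missorting appears as bright lysosomal puncta, increased retention and a depleted perinuclear pool. Call that pool Golgi only after checking with a marker.

Limits: This pattern rests on largely qualitative work in immortalized mouse fibroblasts, and results elsewhere are inconsistent, so kidney cells may behave differently. Check it in independent clones, ideally with caveolin 1 added back. State the loading conditions on the data sheet, and make no claim from them about initial uptake rates, normal lipid loads or living animals.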